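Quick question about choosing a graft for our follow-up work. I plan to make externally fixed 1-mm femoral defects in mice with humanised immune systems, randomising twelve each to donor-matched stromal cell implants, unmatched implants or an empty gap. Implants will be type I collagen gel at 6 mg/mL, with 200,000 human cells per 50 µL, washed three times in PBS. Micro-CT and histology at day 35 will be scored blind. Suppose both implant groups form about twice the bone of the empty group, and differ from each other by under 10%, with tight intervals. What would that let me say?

Two comparisons are involved. Each implant against the empty gap measures the benefit of the whole graft, while matched against unmatched measures the effect of donor matching with the carrier, cell dose and washing held constant.

The collagen could itself support repair by giving host cells a scaffold. To explain the whole result, it would have to double bone formation unaided. Plain collagen gel is unmineralised, is not osteoinductive and generally supports little repair on its own, so this is the less likely explanation, although doubling a small baseline cannot be excluded without a gel-only group. That uncertainty limits how much credit can go to the cells. It does not undermine the choice between these two grafts, since both contain the same gel and both would be used with it.

A second concern is that humanised mice may reject unmatched cells less vigorously than people do, because their human immune responses are incomplete. The cells might also deliver their benefit early, before any rejection. Either could contribute to the similarity, which matters considerably for clinical extrapolation but little for follow-up work in the same model. The tight intervals make this an informative similarity, provided that they exclude the smallest difference that would affect the choice.

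The result would support saying that both cell-containing collagen grafts roughly double bone formation over an empty gap at day 35, and that donor matching gives no substantial advantage on that measure in these mice. Unmatched implants would be a reasonable choice for follow-up if they are easier to supply. It would not establish that the cells caused the gain or escaped immune recognition. A gel-only arm is needed if the aim extends to showing that cells are necessary, and human-cell persistence and T-cell infiltration would need examining for any claim about tolerance.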